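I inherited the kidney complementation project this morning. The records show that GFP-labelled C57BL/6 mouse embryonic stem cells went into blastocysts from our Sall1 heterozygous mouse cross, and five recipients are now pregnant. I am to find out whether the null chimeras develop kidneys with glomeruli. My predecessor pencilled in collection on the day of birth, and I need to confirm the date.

Could waiting until birth cost me the rescued animals? That is the danger with rat cells in mouse hosts, where kidneys require around 30–40% tail chimerism and embryos carrying that much apparently die by about E14.5. There I would dissect at E13.5 and mature the kidneys in culture. My donors and hosts are both mice, however, so that interspecies survival limit does not apply. Birth suits my question because glomeruli will have formed. I will keep the date, genotype the hosts, count kidneys and examine sections for GFP-positive glomeruli.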